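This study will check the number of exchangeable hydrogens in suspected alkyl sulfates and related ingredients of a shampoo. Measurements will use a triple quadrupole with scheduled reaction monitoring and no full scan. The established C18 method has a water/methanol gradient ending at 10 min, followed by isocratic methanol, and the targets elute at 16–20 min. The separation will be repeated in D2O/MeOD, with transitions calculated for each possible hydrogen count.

The targets elute after the gradient, and this instrument will record nothing for them outside their scheduled windows. Long-tailed surfactants retained into the methanol hold can elute up to about 10 min earlier in D2O/MeOD, whatever the detector, so copied windows could miss them entirely.

Each transition will be monitored from 8 min until past its usual time, which also covers compounds that do not move. We will look first for sharpened peaks at 10–13 min. Because evidence for other columns is lacking, windows will be narrowed only after running late surfactant standards in both eluents.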